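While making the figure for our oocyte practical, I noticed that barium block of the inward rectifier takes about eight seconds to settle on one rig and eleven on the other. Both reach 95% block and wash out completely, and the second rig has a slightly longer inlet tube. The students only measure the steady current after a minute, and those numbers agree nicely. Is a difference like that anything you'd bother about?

No, I wouldn't bother about it. The longer inlet tube could easily account for three seconds, which at 3 mL/min, for example, is only 150 µL of extra volume. Both rigs reach the same block, wash out fully and settle long before the students take their reading at one minute.

For the figure, use a trace from either rig and mark the barium application with a bar. If you show both, add a line to the legend saying that onset includes the solution exchange time, so that nobody reads it as a difference in binding kinetics.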